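Does a selective tool ever remove just one thing? I've been reading about an inhibitor that blocks the kinase S6K1 while increasing its phosphorylation. Tubulin acetylation falls, possibly because a dephosphorylated, non-catalytic form disappears, though I'd have blamed lost catalysis.

Then there's a bacterial kinase whose tail tyrosines are replaced to prevent phosphorylation. That probably breaks a subunit contact as well, so falling polysaccharide output falsely suggests a need for phosphate. The mechanisms differ, but both tools change more than advertised.

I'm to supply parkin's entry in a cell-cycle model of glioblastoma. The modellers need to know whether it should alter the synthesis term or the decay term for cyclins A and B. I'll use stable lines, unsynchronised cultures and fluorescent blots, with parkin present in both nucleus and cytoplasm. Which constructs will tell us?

I need to remove one route while sparing another, exactly where those tools stumble. My equivalent would be mutating cysteine 431, with repression as the unadvertised loss. C431S impairs repression of both cyclin mRNAs, and the untested C431A probably would too, so I'd wrongly put everything under decay.

I'll keep parkin catalytically whole and send it out of the nucleus with an N-terminal export signal. After verifying location and matching expression to wild type, I'll compare RNA and protein with empty vector. Cyclin A should recover in both, placing it under synthesis. Cyclin B protein should stay low despite restored mRNA, and I'll enter it under both terms if its half-life is shortened.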